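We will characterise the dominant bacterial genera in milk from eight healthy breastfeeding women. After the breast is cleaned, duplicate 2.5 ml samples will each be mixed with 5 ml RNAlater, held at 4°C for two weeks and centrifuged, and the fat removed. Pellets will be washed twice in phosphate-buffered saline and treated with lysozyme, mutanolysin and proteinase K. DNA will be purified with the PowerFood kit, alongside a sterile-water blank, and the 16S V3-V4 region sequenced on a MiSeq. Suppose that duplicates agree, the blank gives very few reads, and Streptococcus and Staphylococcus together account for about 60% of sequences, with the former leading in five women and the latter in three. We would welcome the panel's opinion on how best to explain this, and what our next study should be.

My first thought is whether two weeks in the refrigerator could create this pattern, since duplicates would share any storage bias. Staphylococci tolerate salt, but two-thirds-strength RNAlater is still concentrated ammonium sulfate, and at 4°C it should prevent growth and strongly slow DNA breakdown. Turning minor genera into 60% of reads would take several doublings or massive selective loss, and I expect neither.

I also wonder about recovery, because dense preservative can hinder pelleting, and fat removal and washing discard some cells and free DNA. That could shift the percentages, but it is unlikely to invent dominance by two characteristic milk genera. The nearly empty blank also argues against reagent contamination.

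I would therefore accept the result. The likeliest explanation is that staphylococci come from nipple skin and outer ducts, which cleaning does not sterilise, while streptococci come largely from the infant's mouth during suckling. The five-to-three split probably reflects individual variation in those inputs, and does not establish distinct community types or a resident mammary population.

Next I would follow mother-infant pairs over time, sampling milk before and after feeds, areolar skin and the infant's mouth, ideally including exclusively pumping mothers. Culturing fresh aliquots and sequencing isolate genomes would test viability and strain sharing, while quantitative PCR would give bacterial load.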